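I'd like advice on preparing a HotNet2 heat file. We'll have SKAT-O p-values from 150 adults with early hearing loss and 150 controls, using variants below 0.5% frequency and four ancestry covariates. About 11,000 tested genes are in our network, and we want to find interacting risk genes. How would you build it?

That file determines which candidates can be considered at all. Limits modelled on textbook positives silently exclude real cases that look different. A peptide search allowing only two uncut sites, for instance, never sees the long fragments left by a rushed digest.

With 300 people, most causal genes won't look like textbook hits. HotNet2 only sifts what you heat, so requiring significance would lose them and understate the module.

Compute Benjamini-Hochberg q-values and keep network genes below 0.5. You'll probably have fewer than 20, in which case take the top 20 by p-value. Enter −log p for these and zero for all others. Going by simulations, local false discovery rate inflections are unreliable, and 50 or 100 genes can give mostly false findings, so don't pad beyond that floor.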